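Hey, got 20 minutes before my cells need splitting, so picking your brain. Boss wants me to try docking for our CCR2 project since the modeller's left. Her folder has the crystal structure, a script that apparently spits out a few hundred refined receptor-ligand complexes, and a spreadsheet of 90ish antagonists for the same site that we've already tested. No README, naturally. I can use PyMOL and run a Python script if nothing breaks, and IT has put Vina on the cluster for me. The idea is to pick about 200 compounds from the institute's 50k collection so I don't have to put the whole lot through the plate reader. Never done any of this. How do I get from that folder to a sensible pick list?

Use your 90 antagonists to find which models recognise real binders, then screen with those.

1. Copy the folder and check the script's inputs and any existing output. Confirm in PyMOL that it targets your antagonists' site, since CCR2 has both orthosteric and intracellular pockets.
2. Build a benchmark from your confirmed actives, any inactives and about 50 property-matched decoys per active (DUD-E generates these). Reserve a third, split by chemical series.
3. Protonate all compounds at pH 7.4, generate 3D structures and convert to PDBQT with Meeko. Remove the bound ligand from each receptor for docking.
4. Redock the crystal ligand, starting with a 22 Å box and exhaustiveness 8. Aim for under 2 Å RMSD.
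5. Run her script and cluster the 20 to 30 best-scoring complexes by their ligand contacts (ProLIF makes these interaction fingerprints). Take each cluster's top scorer, including clusters of one. Keep flipped poses and those missing a crystal contact, since you screen the empty pocket and theirs may suit other antagonists.
6. Benchmark those models plus the crystal, which may still win. Keep the three or so with the best early enrichment, then check them on the reserved set. Fivefold enrichment in the top few percent is useful.
7. Dock the 50k (ask IT for a job array), ranking most negative first.
8. Cluster the top 1,000, inspect poses, drop reactive compounds and pick 200, with at most five per cluster.

If nothing beats random, pick by chemical fingerprint similarity to your antagonists in RDKit. That deserves 40 of your slots anyway. Before splitting those cells, email the modeller for her run command.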